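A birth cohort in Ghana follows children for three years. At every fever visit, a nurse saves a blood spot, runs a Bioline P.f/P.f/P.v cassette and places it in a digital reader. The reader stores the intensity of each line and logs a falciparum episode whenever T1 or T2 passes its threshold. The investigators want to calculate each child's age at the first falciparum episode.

The rule "T1 or T2" lets T2 alone count as falciparum in a country where P. malariae and P. ovale also circulate.

Question 1. Why does that matter?

Answer. The falciparum pLDH line, T2, can cross-react with both species, and they seem usually to produce that line alone. A reader sees the same chemistry as the eye does, so some children's first falciparum episodes would be dated too early.

Question 2. Would a higher intensity threshold fix it?

Answer. No, because malariae can give a darker T2 than heavy falciparum infection does. Reprogram the reader to log T2 alone as "malaria positive, species unresolved". Treat the child promptly, covering falciparum, but count a falciparum episode only after confirmation.

Question 3. How should the blood spots be used?

Answer. Run four-species PCR to resolve these visits, and recall children with ovale to assess relapse prevention. Reports of this cross-reaction are inconsistent across laboratories, so also tabulate the cohort's line patterns against each PCR species to learn whether it holds locally.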